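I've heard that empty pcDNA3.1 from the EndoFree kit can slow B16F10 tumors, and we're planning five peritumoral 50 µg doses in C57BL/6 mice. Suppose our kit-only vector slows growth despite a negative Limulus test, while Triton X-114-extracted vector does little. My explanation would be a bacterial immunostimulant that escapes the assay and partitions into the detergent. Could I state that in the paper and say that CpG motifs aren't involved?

Offer the immunostimulant as a possibility, and leave out the claim about CpG.

You can be firm about the effect itself. Kit-only empty pcDNA3.1 slows established B16F10 tumors at endotoxin levels below 0.1 EU/ml, and detergent-extracted vector has minimal activity. Your explanation fits, but so does mild, variable activity of the DNA itself, which leaves room for CpG motifs. Growth curves would not identify a contaminant, and how much activity the extraction actually removes is unresolved.

To address that last point for your material, split a single batch, extract one portion, and test equal doses alongside PBS in the same experiment. If the results are as you suppose, write: "The activity of kit-purified vector may reflect a co-purified immunostimulant, although a contribution from the DNA is not excluded."

Your therapeutic conclusion doesn't need the mechanism. Extract the control and therapeutic plasmids identically with Triton X-114, and report the construct's effect relative to extracted empty vector.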